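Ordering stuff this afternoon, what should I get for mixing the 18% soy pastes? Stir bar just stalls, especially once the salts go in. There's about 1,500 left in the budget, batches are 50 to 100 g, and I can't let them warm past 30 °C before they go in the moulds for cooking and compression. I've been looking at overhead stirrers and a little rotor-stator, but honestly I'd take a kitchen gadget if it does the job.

Get an overhead stirrer with roughly 40 to 60 N·cm of torque, plus a stand, vessel clamp and small anchor paddle. That should fit your budget. Skip the rotor-stator, which tends to carve a hole in thick paste and heat it.

Use a straight-sided 150 to 250 mL beaker with a few millimetres of paddle clearance, clamped in a cool water bath. Start at 100 to 200 rpm for five minutes, scraping down and checking temperature halfway. Hydrate the powder first, then gently add the salts as a solution.

A mini chopper is a good cheap alternative for 100 g batches, using chilled water and ten-second pulses, but 50 g may just coat the walls. It also traps more air, which a brief spin may not clear from stiff paste and which can soften cooked gels. With either mixer, check a cut gel for holes, and if needed try degassing before the salts go in.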